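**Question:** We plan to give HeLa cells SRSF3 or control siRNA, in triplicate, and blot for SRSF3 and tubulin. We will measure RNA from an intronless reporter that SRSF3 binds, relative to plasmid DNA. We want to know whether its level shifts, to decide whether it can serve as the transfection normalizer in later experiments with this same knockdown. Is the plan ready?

**Best answer:** Removing a protein and checking only that protein can conceal a second loss. Something similar happens when trimming a 14-3-3 binding site impairs both affinity and the phosphorylation needed for binding, and affinity gets all the blame. In HeLa, SRSF3 knockdown also reduces RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT, so a bound reporter may rise because decay is generally weakened.

That misleads you only if you assign the rise to a mechanism, though. You are choosing a normalizer, and one that moves with the treatment is unsuitable whichever route moves it. The total effect is exactly what you need.

Run it as written, with your two antibodies. Match the siRNA dose and harvest time to the later experiments, and choose another normalizer if the level shifts.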